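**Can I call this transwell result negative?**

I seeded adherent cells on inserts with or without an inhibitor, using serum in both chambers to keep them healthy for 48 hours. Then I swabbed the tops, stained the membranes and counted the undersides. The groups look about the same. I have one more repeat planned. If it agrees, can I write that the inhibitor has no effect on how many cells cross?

**Best answer**

You need to count the lower wells first. Cells can pass through the pores, let go and sink, particularly in long runs with serum on top. If your inhibitor loosens attachment, more cells could have crossed while the stained membranes look identical.

On your repeat, lift the inserts gently and stain as before. Spin down the lower medium and count viable floating cells. Fix each well floor with 70% ethanol, rinse gently twice with PBS, and count about eight random fields at 100×.

For each surface, multiply mean cells per field by surface area divided by field area. Call the underside total U, and the floor total plus floating cells D. Compare U + D between groups, and report both parts.

Equal U with higher D means more cells accumulated beyond the membrane. Division and death also affect that number, so check viability and repeat with a nonlethal, division-blocking dose of mitomycin C. If D is negligible in every group, your original readout was adequate. Earlier runs whose wells were discarded tell you only about cells retained on the underside.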